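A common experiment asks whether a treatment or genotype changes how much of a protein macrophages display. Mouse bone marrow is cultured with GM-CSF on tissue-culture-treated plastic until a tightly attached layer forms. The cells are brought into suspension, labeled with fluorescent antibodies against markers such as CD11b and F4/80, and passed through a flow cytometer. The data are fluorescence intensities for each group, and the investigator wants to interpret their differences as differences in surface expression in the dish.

Limit Accutase to ten minutes at room temperature, and recover whatever stays attached by gentle scraping. This rule follows from how the signal is made.

Antibody binds only the epitopes that survive harvesting. Above background, intensity is therefore roughly I = k × N × f, where k reflects staining and detection, N is the epitope number in the dish, and f is the fraction preserved. Comparing groups A and B gives I(A)/I(B) = [N(A)/N(B)] × [f(A)/f(B)]. Identical handling cancels k, but cannot guarantee equal f, because the groups may differ in susceptibility.

We therefore need f near one. Warming Accutase to 37°C lowers it for CD11b, probably through proteolysis, and can still leave about half the cells attached. Brief digestion on the bench largely preserves the signal, but taking only the released cells would select for weak adherence. Scraping supplies the rest. For a 10 cm dish, this gives the following procedure.

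1. Rinse with PBS lacking calcium and magnesium.
2. Apply 4 mL of room-temperature Accutase for ten timed minutes.
3. Transfer loosened cells to cold medium containing 10% serum.
4. Gently scrape the remainder into cold PBS, rinse, and pool.
5. Spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

The supporting evidence is modest, so estimate f with your own antibody. Harvest parallel dishes using EDTA on ice for 15 minutes and scraping. Since k and N are shared, f ≈ I(Accutase)/I(EDTA) within matched live-cell gates. If this falls below one by more than replicate variation, digest for less time or adopt EDTA.

That estimate assumes comparable populations, so inspect viability and subset proportions too. Expect roughly 30% dead cells without enzyme, which may skew the reference. Even room-temperature Accutase can shift F4/80 and subset frequencies, and trypsin should be avoided because it strongly reduces F4/80. Finally, keep the dish type fixed and report it, since untreated plastic eases release but changes the cells themselves.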